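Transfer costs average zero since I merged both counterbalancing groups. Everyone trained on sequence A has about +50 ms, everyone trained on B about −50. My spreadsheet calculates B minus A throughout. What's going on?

Your subtraction is backwards for the group trained on B. Transfer cost is untrained minus trained, so B minus A is only right for people trained on A. The B group's −50 ms means they were 50 ms faster on the sequence they practised. Both groups show the same learning, and the opposite signs cancel when you average them.

1. Add a column recording each person's trained sequence, taken from the original assignment records.
2. Calculate B minus A for those trained on A, and A minus B for those trained on B. With the trained sequence in column C and the reaction times for A and B in D and E, use `=IF(C2="A",E2-D2,D2-E2)`. Don't use absolute values, which would turn any real negative costs into apparent learning.
3. Check one person from each group by hand against their raw blocks, then average the new column. You should get about +50 ms.
4. Test that mean against zero, and apply the same correction to any accuracy scores or plots built on the old subtraction.

Keep training group as a factor in the analysis so you can report the counterbalancing check. Similar costs in the two groups suggest that neither sequence is inherently easier, which is just what you want, and there is no need to collect anything again.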